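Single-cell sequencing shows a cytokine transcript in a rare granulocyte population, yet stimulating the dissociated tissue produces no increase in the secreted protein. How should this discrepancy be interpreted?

The result is inconclusive, and most often means that a bulk supernatant cannot reveal what a rare population is doing. Sequencing shows which cells contain the message, whereas the medium reflects secretion minus removal by every cell present. I would consider these explanations in order.

1. The signal is too small. Five hundred cells releasing 1 fg each into 200 µL give only 2.5 pg/mL, which is below many assays' limits and easily masked by other sources. Enrich the population and reduce the volume to 50 to 100 µL.

2. The cells were not activated. Digestion can cleave receptors, kill granulocytes or trigger them prematurely, and the stimulus may not induce this cytokine. Check viability and a known activation response, include PMA/ionomycin, and try a gentler digest.

3. The protein was released and then lost. Neighboring cells can consume it, and proteases can degrade it. Sample at about 0.5, 2, 6 and 24 hours, and remove the consumers or block their receptor.

4. The transcript does not yield secreted protein. It may be translationally repressed, or the product may need a second signal for release, as IL-1β does. Compare lysate with medium.

5. The transcript is an artifact of dissociation, ambient RNA or doublets. Check that it appears across animals, and confirm it by in situ hybridization in intact tissue.

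The most informative next experiment compares whole, enriched and depleted suspensions, each with and without stimulation, keeping granulocyte numbers equal in the first two. Add a known amount of recombinant cytokine to separate live cultures and cell-free wells. An increase seen only after enrichment suggests masking, consumption or suppression by neighbors, and loss of the spike only with cells supports consumption.

If the cells are too scarce to enrich, use ELISpot or intracellular staining after four to six hours with brefeldin A. Until protein is demonstrated, describe the population as expressing the transcript.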